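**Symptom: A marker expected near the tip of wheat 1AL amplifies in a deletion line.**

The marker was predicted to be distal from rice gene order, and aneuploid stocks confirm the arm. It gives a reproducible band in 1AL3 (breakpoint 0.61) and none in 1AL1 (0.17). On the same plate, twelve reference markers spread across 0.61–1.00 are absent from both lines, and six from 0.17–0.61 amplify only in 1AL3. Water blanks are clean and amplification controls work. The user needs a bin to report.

**Action:** Assign the marker to 0.17–0.61, as the ordinary scoring rule indicates. A band misleads when a line keeps sequence from its supposedly deleted segment, because PCR detects that sequence anywhere in the genome. This happens with 1AL6, and it shows up as losses that fail to nest between lines. Here, well-spaced distal references are all missing from both lines, and everything lost from 1AL3 is also lost from 1AL1, so the boundaries are sound. Rice gene order agrees only broadly with wheat, and one mismatch does not call for more stocks.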